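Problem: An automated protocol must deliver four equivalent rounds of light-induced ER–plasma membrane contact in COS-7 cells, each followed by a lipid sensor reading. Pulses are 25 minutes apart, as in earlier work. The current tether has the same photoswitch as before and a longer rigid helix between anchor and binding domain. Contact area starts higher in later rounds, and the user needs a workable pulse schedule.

Remedy: Set the interval from this tether's own recovery. Longer rigid spacers build larger contacts faster, then release them more slowly and less completely, despite an unchanged photoswitch. Follow one pulse with prolonged imaging at non-activating wavelengths. Fit contact area to A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P unconstrained. Allow about five half-times (5 × ln2/k_off), and verify baseline before pulsing again. If P stays elevated throughout your recording, use fresh cells for each round, or shorten the spacer and check that relevant proteins still enter.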